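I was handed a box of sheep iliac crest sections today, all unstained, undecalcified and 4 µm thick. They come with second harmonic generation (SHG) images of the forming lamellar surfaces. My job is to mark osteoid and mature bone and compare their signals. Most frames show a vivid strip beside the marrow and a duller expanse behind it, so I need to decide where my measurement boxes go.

My first instinct is to call the vivid strip mature bone, since bone has more fibrils. But I should expect deep unmineralized osteoid to be brighter, sparse fibrils and all. Its molecules seem already ordered, and mineral may dampen the bone's signal.

I will therefore map calcium on these very sections and register the maps to SHG by the lacunae. Bordering matrix with SHG but little calcium gets my provisional osteoid box, and fully mineralized matrix gets the bone box. Support for this ordering is slim, so I will check each animal.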